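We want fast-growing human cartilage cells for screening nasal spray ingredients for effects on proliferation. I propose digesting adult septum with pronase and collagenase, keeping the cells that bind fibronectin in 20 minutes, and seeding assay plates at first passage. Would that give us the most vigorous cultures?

Expect no detectable gain in early growth over unsorted cells. That step retains roughly half of a septal digest, far from a rare progenitor population. Staining for CD44 or CD90 won't demonstrate enrichment either, because culture raises both without selection.

Since findings vary by laboratory, split your first few donors' digests into attached, unattached and unsorted cultures. Seed them equally in your screening medium and count cells over the assay period. Run the screen on unsorted cells unless the attached ones reliably outgrow them.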